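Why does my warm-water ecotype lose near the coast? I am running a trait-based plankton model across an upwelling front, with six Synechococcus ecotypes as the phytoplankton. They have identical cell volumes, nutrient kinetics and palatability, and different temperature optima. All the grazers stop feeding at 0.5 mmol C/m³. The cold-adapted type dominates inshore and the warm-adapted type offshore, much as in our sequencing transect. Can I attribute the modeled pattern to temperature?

A quick verdict against your common feeding cutoff would blame the wrong term. That setting distorts composition when phytoplankton differ in size, because it can favor tiny, nutrient-efficient cells over diatoms. Thresholds that increase with grazer volume are meant for that case.

Your ecotypes are equally large and equally edible, so at any location they suffer the same grazing loss per unit biomass. Temperature is the right reading. Keep the cutoff, plot each type's share against local temperature, and confirm that the sorting disappears when you give them all one optimum.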